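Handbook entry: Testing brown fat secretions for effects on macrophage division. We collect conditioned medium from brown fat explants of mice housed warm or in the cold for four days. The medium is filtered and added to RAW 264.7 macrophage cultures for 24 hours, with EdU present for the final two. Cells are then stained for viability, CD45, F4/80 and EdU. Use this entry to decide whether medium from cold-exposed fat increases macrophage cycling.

Scoring EdU among F4/80+ cells is standard, but can mislead in digested cold-exposed brown fat, where cycling monocyte-derived dendritic cells share that marker. These wells contain only a macrophage line, so proceed normally.

1. Gate live, single CD45+F4/80+ cells, because dead cells and doublets distort labelling.
2. Set the threshold using a well without EdU, which reveals background fluorescence.
3. Compare EdU+ percentages by donor mouse, since wells sharing medium are not independent.
4. Report any rise as increased macrophage cycling in culture, because no other cell could supply it.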